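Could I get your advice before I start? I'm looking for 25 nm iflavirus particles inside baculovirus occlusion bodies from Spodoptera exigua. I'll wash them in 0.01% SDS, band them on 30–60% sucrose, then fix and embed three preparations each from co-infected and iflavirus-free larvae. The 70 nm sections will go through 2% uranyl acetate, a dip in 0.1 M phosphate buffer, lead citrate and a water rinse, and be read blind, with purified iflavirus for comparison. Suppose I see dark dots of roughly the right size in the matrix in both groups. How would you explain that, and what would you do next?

Dots in the iflavirus-free group too make me wonder about the staining. Your phosphate dip meets residual uranyl, then carries phosphate into the lead citrate. Both metals form insoluble, electron-dense phosphates, and those grains could easily pass for 25 nm particles. Blind reading won't distinguish them. If that's right, dots should also lie over empty resin and be absent from unstained sections.

So the likeliest explanation is stain precipitate, which leaves the virus question open. Replace the dip with thorough water rinses now, use fresh lead citrate protected from carbon dioxide, and stain new sections. If uniform particles matching purified iflavirus remain only in co-infected material, confirm them by immunogold labelling.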